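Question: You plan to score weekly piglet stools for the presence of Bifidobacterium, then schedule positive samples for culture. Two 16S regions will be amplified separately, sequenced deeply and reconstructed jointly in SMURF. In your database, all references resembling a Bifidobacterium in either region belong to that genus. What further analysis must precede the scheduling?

Model answer: The fit presupposes equal yields across regions, and a mistaken premise distorts the estimates that depend on it. In muscle MRI, for instance, fixing water's free diffusivity too high shrinks the fitted fibres. Here, surplus reads from one region, or sequencing errors, can draw in extra references, so that a species is less sharply resolved jointly than from a single region.

That may well happen in these samples. However, a reference can be drawn in only if it resembles the reads, and every such reference is also a Bifidobacterium. A longer list therefore gives the same genus call. No further analysis is needed: run the joint reconstruction and schedule cultures from its positives.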